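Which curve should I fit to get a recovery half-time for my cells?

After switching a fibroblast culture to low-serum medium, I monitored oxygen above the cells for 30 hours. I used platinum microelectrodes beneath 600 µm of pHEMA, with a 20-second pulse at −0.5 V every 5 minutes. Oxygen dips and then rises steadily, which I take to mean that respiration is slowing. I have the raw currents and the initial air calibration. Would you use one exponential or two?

Repeat the recording with hourly pulses before fitting either model. You applied 360 pulses, and this kind of electrode can gain around 0.1% in current magnitude from each. A rise of about a third could therefore come from measurement alone, and your half-time would partly describe the sensor. Five minutes may let oxygen return to the platinum, but the gain can still accumulate.

Hourly points should suit a slow recovery, given that the coating's 90% response takes around 40 minutes. For anything lasting just minutes, you would need a quicker membrane.

Should the fit need denser data, choose a percentage drift limit E and use an interval no shorter than kT/E. With k = 0.1% per pulse, T = 1,800 minutes and E = 4%, you can afford a reading every 45 minutes.

The per-pulse figure has thin support and may differ with coating, potential or pulse length, so obtain your own. Put two sets of three or more sensors in protein-free buffer, holding oxygen and temperature steady for all 30 hours. Pulse one set every 45 minutes and the other every 60. Take the mean magnitude over the closing 5 seconds of each pulse, fit a line against time in minutes, and compute k = 100 × slope × interval / initial magnitude. Matching values suggest that pulse count is a sound guide.

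Widen the spacing if either drift or disagreement among sensors is unacceptable. I would not rescue the old traces by subtracting a single baseline, because frequently pulsed electrodes gain unequally.

Finally, measure air-saturated buffer on both sides of the culture run. A higher closing value suggests pulsing drift, whereas a lower one suggests fouling. With serum present, an unchanged value could mean that the two cancelled, so also compare sparsely pulsed sensors in cell-free medium and plain buffer. Fit the recovery only if it clearly exceeds both effects.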